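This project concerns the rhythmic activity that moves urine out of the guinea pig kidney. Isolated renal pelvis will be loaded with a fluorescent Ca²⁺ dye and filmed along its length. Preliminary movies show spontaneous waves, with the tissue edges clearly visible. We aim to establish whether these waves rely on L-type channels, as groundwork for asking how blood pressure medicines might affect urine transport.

**Rationale.** Our primary inference will rest on agreement between drugs across concentrations. In mouse pelvis, 1 µM isradipine can eliminate visible waves that the same concentration of nicardipine spares. The lower sensitivity of Cav1.3 could conceal L-type involvement, while T-type inhibition by isradipine could exaggerate it. These explanations are unconfirmed and guinea pigs may differ, so we will check agreement directly.

**Allocation.** Preparations will be randomised to nicardipine, isradipine, TTA-A2 as a selective T-type blocker, or vehicle on the same schedule. Variance from a pilot of three animals per arm will determine the final sample size.

**Exposure.** After baseline, concentrations will rise tenfold from 1 nM to 10 µM. Each five-minute recording will follow ten minutes of equilibration.

**Outcomes.** A line along the pelvis will generate a space-time map. Every wave, however short, will be scored as 100 × its distance / the longest distance in that recording. Frequency and amplitude will be reported for proximal and distal regions separately. Edge movement will show whether contractions continue after fluorescence becomes undetectable. Animal means will be compared with vehicle at each step.

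**Decision rules.**

- Submicromolar suppression by both dihydropyridines will count as support for L-type dependence.
- Suppression by isradipine without a nicardipine effect will be labelled isradipine sensitivity, potentially involving Cav1.3, T-type channels, or both.
- Reduced frequency or spread under TTA-A2 will support T-type participation, but will leave isradipine's target unresolved.
- Persistent waves will leave L-type dependence open. A blocked 60 mM KCl response will verify drug activity only, since depolarisation enhances dihydropyridine binding.

**Scope.** We will assign neither a channel subtype nor a target cell type. Such claims would require genetic evidence, such as cell-specific deletion.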